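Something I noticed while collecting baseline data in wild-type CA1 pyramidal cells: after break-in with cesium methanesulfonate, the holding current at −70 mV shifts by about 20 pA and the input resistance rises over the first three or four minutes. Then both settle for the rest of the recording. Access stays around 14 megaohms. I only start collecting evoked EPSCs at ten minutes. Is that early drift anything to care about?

No, that's the normal settling you get with a cesium internal. As cesium diffuses into the cell, it blocks potassium channels, which raises input resistance and shifts the holding current. A change of about 20 pA that levels off within a few minutes, with access steady at 14 megaohms, is just what you'd expect.

Your ten-minute wait comfortably covers it, so keep that interval consistent across cells and carry on. Take any input resistance and holding current values you report from the settled period, bearing in mind that they describe a cesium-loaded cell. Keep the usual test pulse in each sweep, and save your concern for access changing by more than about 20%, or a holding current that grows steadily more negative while input resistance falls.

The wait would only matter if you move on to LTP, which can wash out in whole-cell recordings. In that case, aim to induce within about ten minutes of break-in.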